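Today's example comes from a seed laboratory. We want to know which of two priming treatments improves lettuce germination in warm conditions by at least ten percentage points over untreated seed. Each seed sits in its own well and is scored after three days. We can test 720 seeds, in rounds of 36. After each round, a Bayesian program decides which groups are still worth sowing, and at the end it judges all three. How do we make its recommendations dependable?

You might reason that closing a group is harmless, since the others inherit its seeds. But imagine a useless treatment whose first twelve seeds do splendidly. A program minimising expected loss may consider that question settled, sow elsewhere and finally recommend it. We have not proved that this is the mechanism, but you should expect more false positives, even with the same total and final rule.

So make the program wait. Begin by simulating all 720 seeds at once, checking that you have enough power and room below your false positive limit. Now allow dropping, with identical germination rates and the total still fixed. How often is either treatment recommended? If too often, add another round before the first decision, and repeat until you meet the limit. That is the step to remember.

Then check power. Only now may you tune stopping, which ends the experiment when another round's expected gain in the probability of being right is at most some threshold. Choose the largest threshold satisfying both error targets, and verify it with new simulations.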